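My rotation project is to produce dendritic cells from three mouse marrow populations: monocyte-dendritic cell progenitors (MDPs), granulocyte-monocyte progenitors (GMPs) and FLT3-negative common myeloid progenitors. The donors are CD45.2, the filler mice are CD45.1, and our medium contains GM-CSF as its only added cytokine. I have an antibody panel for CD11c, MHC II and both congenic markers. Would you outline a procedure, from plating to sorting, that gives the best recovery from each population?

Most people would harvest everything on days 6–9, which is one to two weeks too early for two of your populations. MDP-derived dendritic cells (DCs) peak by about day 7. GMP-derived DCs peak after the second week, apparently because they pass through several intermediate stages, and FLT3-negative common myeloid progenitors are similarly slow. Adding a weekend will not be enough.

1. Prepare for 21 days of culture. In 24- or 48-well plates, combine 500–1,000 progenitors with 50,000 filler cells per well, and include spare wells for counting.
2. Every three to four days, swap half the medium for fresh medium containing GM-CSF. Going above roughly 10 ng/mL reportedly alters yield without advancing the peak.
3. Take the MDP cultures around day 7. Reserve days 16–21 for the other two, and keep them even if DCs are scarce at one week.
4. Ideally, run a pilot with counts on days 7, 14, 17 and 21. Multiply live cells by the CD45.2+ fraction and then by the DC fraction within that gate. Pick the day with the largest product, because a rising percentage can hide falling numbers.
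5. Lift the floating and loosely attached cells with gentle pipetting only, so that adherent macrophages stay behind.
6. Sort live CD45.2+ CD11c+ MHC II-high cells, excluding macrophage-like cells and MHC II-intermediate precursors.
7. Add CD32b to your panel, after testing that your CD16/32 block does not hide it. Late GMP-derived DCs should be mostly positive and early MDP-derived DCs mostly negative. Keep the congenic stain, since MDP-derived DCs also express CD32b by day 21.

If you later compare the lineages, include cultures of equal age. These dates come from one laboratory using GM-CSF-conditioned medium, so let your own counts settle them. They may not apply with IL-4, FLT3 ligand or human cells.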